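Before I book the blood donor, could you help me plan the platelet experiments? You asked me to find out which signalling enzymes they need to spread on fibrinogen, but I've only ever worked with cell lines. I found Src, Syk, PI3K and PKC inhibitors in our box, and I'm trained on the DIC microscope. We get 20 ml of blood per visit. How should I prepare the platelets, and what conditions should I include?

Use washed platelets from a donor off aspirin and other NSAIDs for ten days; 20 ml is plenty. Collect into citrate, add 10% ACD and spin at 200 g for 20 minutes, brake off. Pellet the platelet-rich plasma at 1,000 g for 10 minutes with 0.1 µg/ml prostacyclin, wash likewise, and resuspend in Tyrode's-HEPES at 2 × 10⁷/ml. Rest them for 30 minutes. Work gently at room temperature, since chilling activates platelets.

Coat coverslips overnight with 100 µg/ml fibrinogen and block with BSA. Pretreat for 10 minutes with each inhibitor or 0.1% DMSO, spread for 45 minutes at 37°C, then rinse and fix.

Include BSA-only and thrombin (0.1 U/ml) controls. Check your inhibitors for shared off-targets, which can falsely implicate several kinases. Pair each with a chemically unrelated one, such as LY294002 with fresh wortmannin for PI3K, and name a kinase only when both reduce spreading. Measure adhesion and area by DIC across at least three donors, expecting strong Src and Syk dependence.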